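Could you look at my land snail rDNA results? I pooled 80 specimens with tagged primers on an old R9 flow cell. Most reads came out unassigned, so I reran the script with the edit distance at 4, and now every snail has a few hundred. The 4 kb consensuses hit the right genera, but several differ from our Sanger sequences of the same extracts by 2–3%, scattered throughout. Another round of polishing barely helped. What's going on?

Most likely the looser setting put reads in the wrong bins, so some consensuses are blends of several snails. Four edits is too many for most short tags, especially with R9 errors, and every snail suddenly having hundreds of reads is itself suspicious. Even well separated tags at both ends can be confused, because indels bring them closer and loose searches can match flanking sequence. Mixed relatives would still hit the right genus, and polishing can't separate them.

To check, map a bad bin to its Sanger sequence and view it in IGV. In a mixture, the same reads carry the alternative bases at site after site, often matching another snail in the pool. Also add some unused tags or combinations to the sample sheet. If they collect many reads at distance 4, you have misassignment.

Go back to distance 2 for tags of around 13 to 15 bases, or 1 for shorter ones. Staying below half the minimum distance between your tags is necessary but doesn't guarantee clean bins. Require both ends to match if both are tagged, and discard ties. Then find out why so many reads were unassigned by inspecting the ends of a few dozen. Check that the script searches both orientations, looks 100 to 150 bases in to get past the adapter, and isn't receiving reads with the tags trimmed off. If you have the raw signal, rebasecall with the R9 super accuracy model, which needs an older Dorado release or Guppy.

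Keep reads near 4 kb, cluster each bin with NGSpeciesID, and polish the main cluster once with the matching Medaka model. Treat 30 clean reads as a minimum and aim for 100 or more, subsampling a few deep bins to see where agreement with Sanger levels off. Losing a third to half of the run is normal.

If the bins prove clean, look at the kind of difference. Homopolymer indels suggest residual R9 error, though that should be well under 1%. Differences concentrated in ITS, with double peaks in the Sanger traces, suggest real variation among rDNA copies. Trim poor Sanger ends before comparing, too.

For snails left short of reads, you can try distance 3 if your tags are at least 15 bases and well separated, checking again for mixtures. Otherwise reamplify them and run them on R10.4.1. Rebuild all 80 consensuses, since those without Sanger data may be affected as well.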